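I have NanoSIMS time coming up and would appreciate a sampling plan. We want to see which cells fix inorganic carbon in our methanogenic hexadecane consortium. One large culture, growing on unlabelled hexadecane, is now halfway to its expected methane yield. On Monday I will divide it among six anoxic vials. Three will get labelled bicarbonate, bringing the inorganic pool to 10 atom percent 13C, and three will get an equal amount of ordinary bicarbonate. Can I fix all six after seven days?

Yes, fix them together. Separate schedules become important when a culture must grow on an almost fully 13C-labelled long-chain alkane, which can put it weeks behind its control. Your alkane is unlabelled throughout, and all six vials begin at the same stage of one active culture.

1. Mix the parent well and divide it anoxically, sharing out the cells and oil evenly. Preserve a starting sample.
2. Add the bicarbonate, keeping pH, liquid volume and headspace alike. Sample the inorganic pool after equilibration to establish its actual enrichment.
3. Incubate the vials side by side. Read methane at the beginning and end to confirm that activity survived the transfer.
4. On day seven, fix all six by the same procedure. Wash away residual oil and inorganic carbon, and mount the cells.
5. Measure single-cell carbon isotope ratios, using the ordinary bicarbonate vials to define background. Treat the vials as your replicates.

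Cells clearly above background have assimilated carbon from the bicarbonate pool. Heterotrophs also fix some, so modest enrichment does not prove autotrophy.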